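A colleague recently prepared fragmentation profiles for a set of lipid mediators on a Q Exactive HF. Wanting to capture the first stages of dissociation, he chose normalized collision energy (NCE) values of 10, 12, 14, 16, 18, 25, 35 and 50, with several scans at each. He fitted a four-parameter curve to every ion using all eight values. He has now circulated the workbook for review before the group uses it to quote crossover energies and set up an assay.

Before anyone uses these fits, he should overlay the scans at 10 and 18 and acquire replicates at 20. Mediators on this instrument frequently show a plateau extending to around 18. If his do, the five lowest settings amount to one energy. That leaves four distinct energies for four parameters, so even an attractive fit proves little.

If 10 and 18 differ by more than scan scatter, his low points are useful and should stay. If they match, one will do. If 20 matches as well, he must find the edge further up. His own scans should decide, since the value of 18 comes from limited experience and remains unexplained.

With an edge near 18, I recommend repeating the series at 10, 18, 20, 22, 24, 27, 32 and 40. His present jump from 18 to 25 would skip the very stages he wanted.

For processing, he should take each ion within 5 ppm, convert it to a proportion of its scan's total, and drop the points beneath the edge. Each ion then gets its own log-normal fit:

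I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

In this expression, E denotes NCE, s the scale, δ the displacement, μ the location and σ the spread. Both σ and E+δ must remain above zero. He should launch bounded Levenberg-Marquardt least squares from a grid of starts and keep whichever result minimizes the Akaike information criterion.

The revised workbook should plot residuals by energy so that we can see any bias at the two extremes. Errors beyond about 0.1 deserve another look.

Finally, its predictions should be confined to energies above the edge. Wherever a fragment outweighs its precursor on the plateau, the crossover entry should read "unresolved". The assay energy can then be taken from the peak of the chosen fragments' curves multiplied together.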